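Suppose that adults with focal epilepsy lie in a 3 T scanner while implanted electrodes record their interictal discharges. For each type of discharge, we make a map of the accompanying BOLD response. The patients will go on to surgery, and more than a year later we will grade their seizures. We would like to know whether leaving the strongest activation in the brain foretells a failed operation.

It is tempting to call every spared peak a predicted failure, but roughly four in ten of those calls would be wrong. Outcomes tend to be poor when surgery removes no significant cluster, yet they are often good when it removes a weaker one.

Start by screening, since doubtful maps predict unreliably. Threshold positive responses at z > 3.1 and cluster P < 0.01. With z1 and z2 as the two highest cluster peaks, keep maps where 0.0813·z1 + 0.6135·(z1 − z2) > 1.

Now overlay the cavity and pick out the extremes, which are maps with the top peak inside it and maps with no cluster resected. Compare those by Fisher's exact test on Engel I–II versus III–IV. Report near misses and weaker-cluster resections separately as indeterminate. Even with the peak removed, only about half do well.

This pattern is retrospective, and laboratories differ in what they find, so check it in your own patients, counted once each, before advising anyone. Reserve your warning for maps that surgery missed entirely.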